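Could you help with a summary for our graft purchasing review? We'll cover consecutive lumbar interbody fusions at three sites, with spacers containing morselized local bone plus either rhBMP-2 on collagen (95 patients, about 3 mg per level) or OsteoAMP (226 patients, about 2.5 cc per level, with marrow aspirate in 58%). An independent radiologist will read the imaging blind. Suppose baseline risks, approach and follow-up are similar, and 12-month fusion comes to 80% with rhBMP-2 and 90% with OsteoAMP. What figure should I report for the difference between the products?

Fusion rates of 90% and 80% differ by 10 percentage points. With 226 and 95 patients, the standard error is about 4.6 points, so the estimate is fairly imprecise.

Could marrow aspirate, used only with OsteoAMP, account for the gap? Because 58% received it, it would have to raise their fusion rate by roughly 17 points to explain the whole difference. That is implausibly large when both arms already receive local bone, which supplies living bone-forming cells, and ordinary aspirate contains few progenitors. A small contribution is possible, but wetting an allograft with aspirate is a normal way of using it, so that contribution belongs in a purchasing comparison of the products as used. Similar baseline risks and blinded reading also support taking the observed difference as your estimate.

Report 12-month fusion as 10 percentage points higher with OsteoAMP (90% versus 80%; approximate 95% confidence interval, 1 to 19 points), describing it as a nonrandomised comparison of OsteoAMP, with aspirate in 58%, against rhBMP-2 at about 3 mg per level.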